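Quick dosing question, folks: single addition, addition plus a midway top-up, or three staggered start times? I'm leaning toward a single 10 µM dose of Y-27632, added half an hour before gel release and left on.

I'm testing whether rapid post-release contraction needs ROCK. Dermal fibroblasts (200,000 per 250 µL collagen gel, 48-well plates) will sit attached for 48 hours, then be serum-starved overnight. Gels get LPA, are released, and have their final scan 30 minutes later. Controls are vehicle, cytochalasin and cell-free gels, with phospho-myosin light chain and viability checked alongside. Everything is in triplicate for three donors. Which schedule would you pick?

The drug has to work for only an hour, with thirty minutes before release and thirty after. The 48-hour attachment and overnight starvation both precede dosing, so they place no demands on its stability. Y-27632 remains active in culture medium far longer than this assay lasts, and leaving it on avoids the reversal that follows washout. I can't see what a midway top-up would replace, and pipetting beside a freshly floating gel could disturb the measurement.

Penetration deserves a moment, because 250 µL in a 48-well plate makes a gel roughly two to three millimeters thick. A small molecule will not fully equilibrate through that depth in half an hour, so the deepest cells may initially see less than 10 µM. However, collagen at culture concentrations is mostly water, inhibition begins below that dose, and release exposes more surfaces. The planned phospho-myosin light chain measurement also helps distinguish contraction despite suppressed phosphorylation from contraction with phosphorylation still present. A late top-up would do little for the starting distribution anyway.

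Staggered starts would tell me how the effect depends on pretreatment time. That could matter for separating tension stored before release from force generated afterward, since pretreatment may reduce both. But the question is whether the rapid contraction needs ROCK, and tripling the treatment arms is unnecessary to answer that.

The other plausible confusions are already covered. Vehicle gives the full LPA response, cytochalasin shows how much depends on actin, cell-free gels reveal passive shrinkage, and viability separates inhibition from cell death. Three donors will show whether the effect holds beyond one culture. Reduced contraction with lower myosin phosphorylation and healthy cells would support a ROCK requirement under these conditions.

I'd pick the single 10 µM addition, thirty minutes before release and left on through the final scan, just as you propose.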